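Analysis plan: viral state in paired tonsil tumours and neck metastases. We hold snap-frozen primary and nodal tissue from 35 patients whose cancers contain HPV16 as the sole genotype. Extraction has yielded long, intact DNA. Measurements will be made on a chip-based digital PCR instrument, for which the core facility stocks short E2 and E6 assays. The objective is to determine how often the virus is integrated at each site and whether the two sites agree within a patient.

Digital counting improves precision, but a genome broken outside the target still produces a positive partition. The stock assays could therefore label both sites episomal when both carry an L2 disruption.

We will instead tile E1, E2, E4/E5, L2 and L1 with five nearly contiguous amplicons of 1–2 kb, alongside a length-matched E6/E7 reference. Extension will be prolonged, and any restriction digestion must spare all six products. Each specimen's score will be its smallest Poisson-corrected tile concentration divided by the reference concentration.

Scores under 0.1 will be classed as integrated, those from 0.1 to 0.9 as mixed, and higher scores as presumed episomal. These thresholds come from cervical qPCR and are unproven here. We will first check partition separation and repeatability on intact controls, lowering the upper threshold if necessary.

Agreement will be tabulated by class and by depleted tile. Negative specimens with high viral loads will be flagged for possible masking. A subset will undergo junction sequencing, since complete tandem insertions can escape detection and deleted episomes can imitate integration.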